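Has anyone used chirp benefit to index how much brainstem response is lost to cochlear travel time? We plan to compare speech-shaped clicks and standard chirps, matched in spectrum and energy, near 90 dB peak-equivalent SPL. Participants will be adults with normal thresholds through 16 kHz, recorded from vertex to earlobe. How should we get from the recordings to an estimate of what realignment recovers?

Best answer. Unnoticed high-frequency hearing loss is the standard objection, and your extended audiograms deal with it.

The difficulty is that you want to read one process from an intervention that can alter two. Retiming inputs lines up separate responders, but wherever a responder takes several inputs, it also disperses those. The overall change mixes both effects.

Speech-shaped stimuli are rich in low frequencies, which at this intensity excite the cochlear base too. A raw chirp-to-click ratio could therefore make travel time look less important than it is.

Loud chirps shrink basal responses besides shifting them, probably because on- and off-frequency drive become asynchronous at one place. Going from white to pink increases the shrinkage with no rise in percentage apical gain, lowering even wave-V benefit. I'd suspect something similar with your spectrum, although its size must be measured.

Record both stimuli in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. Align click and chirp within each band, integrate absolute amplitude over about 5–9 ms, and calculate the percentage change, bootstrapping over participants. Pure synchronization predicts no negative values. If basal bands fall below zero, report the band gains and losses separately, and call the broadband figure a net benefit instead of a measure of travel time.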